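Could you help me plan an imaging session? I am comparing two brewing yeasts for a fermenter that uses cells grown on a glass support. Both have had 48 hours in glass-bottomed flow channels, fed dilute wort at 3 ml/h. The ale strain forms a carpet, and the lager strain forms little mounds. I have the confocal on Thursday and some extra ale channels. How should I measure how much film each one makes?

Yeast settle readily, and your feed may leave unattached mounds that flatter the lager strain. Use the extra ale channels to find a faster flow and duration that clear drifting cells, with biomass levelling off and the carpet unbroken. There is no established setting. Give every experimental channel exactly that flush with wort at growth temperature, watching the same fields before and after. Drop back to 3 ml/h, apply a live/dead stain validated for yeast, and take your stacks. Compare the living biomass that remains, and describe mounds that washed away as loosely associated cells.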